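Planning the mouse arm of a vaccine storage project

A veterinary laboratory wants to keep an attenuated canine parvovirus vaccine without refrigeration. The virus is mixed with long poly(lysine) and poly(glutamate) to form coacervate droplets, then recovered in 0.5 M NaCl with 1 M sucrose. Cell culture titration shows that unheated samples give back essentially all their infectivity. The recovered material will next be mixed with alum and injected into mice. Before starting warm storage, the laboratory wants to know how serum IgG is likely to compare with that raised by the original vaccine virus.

Predict less IgG from the recovered virus, even though it is unheated and fully infectious. Titration shows that particles can infect cells, which is a poor guide to their performance on alum. Virus that has lost all measurable infectivity can still raise antibodies.

Release also leaves both polypeptides in the sample. Although polycations can act as adjuvants, treat this carryover as likely interference. The chains may cover dominant epitopes while sparing receptor-binding sites, or compete with virus for alum. The salt and sugar might also affect alum.

Proceed as follows, giving priority to the pilot in step 4.

1. Examine the sample by microscopy at injection concentration. Full titer can be recovered while droplets remain. These may or may not hold virus, so assay antigen in both phases.
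2. Compare antibody binding to recovered and free virus in solution at equal capsid concentration. Weaker binding suggests masking.
3. Pellet the alum and calculate the adsorbed fraction as 1 − (supernatant antigen / total antigen). Include an alum-free blank, since droplets also sediment. Lower adsorption with polypeptides suggests competition.
4. Before optimizing storage, immunize with unheated material at matched antigen and alum doses. Use free virus in buffer, free virus in release solution, free virus in release solution with polypeptides, and recovered virus. Successive comparisons estimate the effects of vehicle, polypeptides, and encapsulation. Include a polypeptide-only control. If feasible, repeat without alum, where a persisting deficit argues against alum interference alone.
5. Titrate sera against native virus. Report the ratio of geometric mean titers, recovered over free, and claim preservation only if its lower confidence bound exceeds a margin chosen beforehand.

If IgG falls short, consider removing the polypeptides before adding alum, or using shorter or charge-patterned chains. These remedies are untested and need confirmation by immunization. The prediction itself rests on narrow evidence, which establishes no mechanism, transferable fold reduction, or loss of protection.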